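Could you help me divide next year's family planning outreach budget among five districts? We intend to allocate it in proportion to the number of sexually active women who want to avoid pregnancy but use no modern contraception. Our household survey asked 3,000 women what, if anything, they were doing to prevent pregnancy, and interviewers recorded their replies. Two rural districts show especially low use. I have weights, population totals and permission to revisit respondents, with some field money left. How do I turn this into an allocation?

Spend the field money on checking who is really a nonuser. Your formula treats every unmentioned method as absent, yet naming methods can raise modern prevalence by anything from a couple of points to around ten. Even implant and injectable reports can double in some places. Because gains vary by site, they could reorder your districts, and a flat correction would not fix that.

1. Pilot the revisit in each district. Results from other teams are mixed, so check whether the effect appears in yours.
2. Revisit everyone, or a random subsample that includes both users and nonusers. Repeat the open question, then describe and ask about every method not volunteered, including long-acting ones. This is the step that matters most.
3. Refer to the past month throughout, reconfirm pregnancy intentions, and keep spontaneous and prompted answers separate. Decide beforehand that only withdrawal and periodic abstinence count as traditional.
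4. For both sets of answers from the revisit, calculate weighted shares for modern only (M), traditional only (T), both (C) and neither.
5. Report the modern gain, ΔM + ΔC, in percentage points. Under most-effective-method coding, which suits your budget, the traditional gain is ΔT and will probably be smaller. Also report the any-use traditional gain, ΔT + ΔC, which the modern gain can still rival.
6. Verify that nonuse falls by ΔM + ΔC + ΔT. Cross-tabulate the categories to distinguish newly found users from women adding a method.
7. Inspect each method by district. Prompts may produce overreporting, so follow up large implant or injectable gains with interviewer comparisons and insertion or injection dates.
8. Among sexually active women wishing to avoid pregnancy, calculate the prompted proportion 1 − M − C. Multiply it by that group's district population, and allocate in proportion to the resulting counts.

Show your funder the allocation from spontaneous answers too, with uncertainty intervals for both.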